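How much of a measurement belongs to the substance it is named after? Arginine-rich histone from calf thymus is customarily weighed out as histone H3. Yet several histones purify together, and H3 can be a minor constituent. The balance counts them all, so the stated H3 dose is too high.

Binding assays can err similarly. A recombinant protein may retain ATP through harsh purification, probably from its bacterial host. This is later counted as newly bound ATP, and a blank without protein cannot reveal it. In both cases, an unnoticed contributor arrives with the material under study.

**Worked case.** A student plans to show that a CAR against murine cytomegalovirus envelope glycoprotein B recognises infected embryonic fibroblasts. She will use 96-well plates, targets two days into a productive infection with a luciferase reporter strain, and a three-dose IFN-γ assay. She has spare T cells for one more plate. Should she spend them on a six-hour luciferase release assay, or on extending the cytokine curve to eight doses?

Her targets, too, bring company that registers in the same readout. Surface antigen corresponds to H3, and antigen on shed virions to the accompanying histones. An uninfected control removes both together, much as omitting the protein removes its hidden ATP. Extra doses would only define a potentially inflated curve more precisely.

Since virions can activate such a CAR without any target cell, cytokine rising with dose does not demonstrate infected-cell recognition. She should choose luciferase release, dividing the supernatant signal by that from infected wells without T cells. A ratio above non-transduced controls, together with staining of unpermeabilised targets, would support her claim. She should also reserve wells for purified virions alone, using 50,000 T cells at zero and 0.5–8 infectious units per cell for 24 hours, with irrelevant-CAR and non-transduced controls. Although background ATP can be subtracted, T-cell stimuli may not combine additively, so she should report the virion response separately.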